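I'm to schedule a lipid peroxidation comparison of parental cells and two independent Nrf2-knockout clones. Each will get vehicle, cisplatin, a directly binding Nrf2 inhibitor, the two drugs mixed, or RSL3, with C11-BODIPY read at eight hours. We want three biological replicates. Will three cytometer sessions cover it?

A clonal quirk is the obvious worry, but two independent clones should expose that.

I'm also deleting a gene that governs cell chemistry. If a drug relied on that chemistry to become active, a lost response could just mean a smaller delivered dose. Pt(IV) prodrugs must be reduced, and Nrf2 loss may slow this, although labs' results are mixed. With one of those, I'd need extra days to check uptake and release in each genotype, whatever the glutathione levels.

But my platinum is cisplatin, already Pt(II), and the inhibitor goes in as a separate, active molecule. Neither waits for the cell to reduce it, so there is no release step for the knockout to slow.

Three sessions will do. I'll use fresh cultures on three separate days, running all three lines and all five treatments each time.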